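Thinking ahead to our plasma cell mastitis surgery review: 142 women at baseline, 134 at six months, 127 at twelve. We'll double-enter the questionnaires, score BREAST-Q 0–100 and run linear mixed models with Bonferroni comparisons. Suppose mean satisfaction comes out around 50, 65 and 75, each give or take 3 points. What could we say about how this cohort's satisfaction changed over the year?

Let's follow a woman's satisfaction from her own judgement to our final mean. First it becomes ticks on a questionnaire, which captures the domain we ask about and leaves other things, such as pain or fear of recurrence, largely behind. Double entry guards against copying mistakes, and scoring the same scale each time puts her answers on a common ruler. The main place her experience can disappear is a missed follow-up.

We lose eight women by six months and fifteen by twelve. If they are the unhappiest, the remaining mean rises, and a mixed model cannot fully correct for disappointment it never observed. So let's give all fifteen a score of zero. The twelve-month mean becomes 75 times 127 divided by 142, or about 67, still 17 points above baseline. Doing the same at six months gives about 61. Dropout could trim the gains, especially the later one, but cannot explain the overall rise.

Next, the scores pass into the comparisons. If give or take 3 describes 95% confidence intervals, steps of 15 and 10 points comfortably survive Bonferroni correction. If it means standard errors, both gains over baseline still hold, while the last step depends more on the correlation between each woman's scores, which the model will estimate.

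Finally, the number becomes a sentence. Healing, settling inflammation and changing expectations may all contribute alongside surgery. That would matter if we claimed a treatment effect, but our question is how reported satisfaction changed.

We could say that this cohort's mean satisfaction improved substantially, by about 15 points at six months and roughly another 10 by twelve, making about 25 over the year. We would report those changes with their adjusted intervals, noting that the overall improvement withstands even the bleakest assumption about the missing women.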